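Flat calcium traces from collecting ducts in a living mouse kidney invite the verdict that the cells are unresponsive. Yet dye injected beneath the kidney's capsule barely labels these ducts, probably because it cannot reach them.

Likewise, an enzyme used to cut DNA for chromosome mapping digests thick tissue sections poorly, even where a smaller enzyme succeeds, possibly because it diffuses less easily through fixed tissue. Both targets seem inert when they may simply be sheltered.

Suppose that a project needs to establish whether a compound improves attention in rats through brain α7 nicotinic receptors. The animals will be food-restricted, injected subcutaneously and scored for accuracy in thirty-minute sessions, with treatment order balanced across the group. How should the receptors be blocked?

An agent that must cross a tissue boundary can leave its target largely untouched. Here the blocker, like the dye or enzyme, must travel inward, across the blood-brain barrier. Any shortfall favours wrongly excluding α7.

In mice, systemic methyllycaconitine at 10 mg/kg may occupy only about 16% of brain α7 receptors, so failure to block is inconclusive. Reports differ between labs, and in rats this is a suspicion to test.

1. Pilot NS-6740, which can reach about 98% occupancy in mice at 10 mg/kg.
2. Measure forebrain radioligand binding against vehicle in about four rats per dose, matching route and timing.
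3. Select a nearly saturating dose.
4. Confirm that it blocks a known α7 agonist without itself altering performance.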